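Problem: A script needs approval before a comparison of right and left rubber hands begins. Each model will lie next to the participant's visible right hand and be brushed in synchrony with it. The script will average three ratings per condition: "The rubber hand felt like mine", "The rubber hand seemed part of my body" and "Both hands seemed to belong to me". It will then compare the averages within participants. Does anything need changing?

**Check:** Read the statements that enter the average. Trouble arises in right-versus-left comparisons when ownership is pooled with a rating of feeling touch on both hands. The wrong-sided model reduces ownership while that touch rating remains high, so their mean can obscure the effect.

**Finding:** All three statements here measure ownership. The third mentions both hands, but it asks whether they belong to the participant. Averaging ownership items is appropriate for a laterality comparison, and these are already worded without reference to side. There is no need to split them into three tests.

**Action:** Confirm that all three scales run in the same direction. For each participant, sum the ratings for the right model and divide by three, then repeat for the left model. Subtract the left mean from the right mean and test the differences against zero, reporting the average difference with its confidence interval. A reliably positive result means that the matching hand is more strongly owned. Approve the script as written, with the three-item mean as the primary outcome.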